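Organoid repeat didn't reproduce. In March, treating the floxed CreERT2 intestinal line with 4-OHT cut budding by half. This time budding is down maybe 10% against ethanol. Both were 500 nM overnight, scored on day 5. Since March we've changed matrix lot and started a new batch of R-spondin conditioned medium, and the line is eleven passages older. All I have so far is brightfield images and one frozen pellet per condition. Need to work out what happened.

My best bet is incomplete recombination, either from degraded 4-OHT or because cells with little CreERT2 have taken over during those eleven passages. Next is the new R-spondin batch or matrix changing how much budding depends on the gene. Less likely, the line has adapted or already deleted the gene through leaky Cre.

The pellets come first. I'll extract DNA from both and PCR for the floxed and recombined alleles, keeping some material for RNA or protein if there's enough. Loss of the floxed band is what matters, since even partial deletion gives a recombined band. Meanwhile, I'll rescore both image sets blind. If the ethanol controls bud differently or look more cystic than in March, that points toward culture conditions.

If plenty of floxed allele remains, I'll treat current and early-passage organoids with fresh 4-OHT at 500 nM and 1 µM for 24 hours. Recovery in both implicates the old drug, and recovery only in the early passage implicates the line. Substantial deletion in the ethanol pellet also means thawing an earlier vial.

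If deletion is clean, I'll compare both passages across an R-spondin titration, with recombinant R-spondin as a reference and the old matrix if any remains. Failing that, I'll derive a fresh line. From now on, every run gets a recombination check.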